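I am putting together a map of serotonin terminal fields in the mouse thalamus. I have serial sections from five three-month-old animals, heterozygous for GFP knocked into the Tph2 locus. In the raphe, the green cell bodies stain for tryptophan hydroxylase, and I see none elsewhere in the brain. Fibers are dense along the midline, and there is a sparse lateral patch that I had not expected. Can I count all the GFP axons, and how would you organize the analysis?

Yes, you can count them. GFP axons need individual confirmation when the label comes from an injected Cre-dependent virus, which can express without Cre in the many non-serotonergic neurons around the needle. Your GFP is expressed directly from the Tph2 locus, so there is no vector to leak and no recombination step. Your cell body check supports the expected pattern, and you do not need to co-stain every field for serotonin markers.

1. Choose evenly spaced sections through the whole thalamus, with a random starting section in each mouse, so that sampling does not favor striking fields.
2. Stain for GFP, processing all five animals together. Nickel-enhanced DAB will bring out faint fibers. Include a wild-type section to judge background.
3. Outline the nuclei using a counterstained adjacent series and an atlas, so that the fibers do not influence where you draw the borders.
4. Separate terminal fields from routes of passage. Tortuous axons with varicosities indicate the former, and smooth, straight axons indicate the latter.
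5. Estimate GFP axon length in each nucleus and divide it by the sampled volume. Keep imaging and tracing settings constant, and check that staining extends through the depth you measure.
6. Calculate one density per nucleus per mouse, then report the mean and spread across mice.
7. Treat the lateral patch like any other field. Check that it continues in neighboring sections and recurs across animals, and include it if it does.

Describe the result as the serotonin innervation of the thalamus as a whole. This allele labels serotonin neurons throughout the raphe, so the map cannot tell you which nucleus supplies a given field, and varicosity shape will not reliably settle that.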